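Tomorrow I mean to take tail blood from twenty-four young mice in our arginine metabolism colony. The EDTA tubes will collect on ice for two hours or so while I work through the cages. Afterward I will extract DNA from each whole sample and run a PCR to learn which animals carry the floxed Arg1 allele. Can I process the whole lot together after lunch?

Mouse blood, an ice bucket and an arginine project make me stop and think. When plasma amino acids are being measured, a wait of this length is a real concern, since some samples come back with very little arginine and a great deal of ornithine. The wait is the likely culprit, and for that job I would spin each tube immediately and quick-freeze its plasma for storage at −80°C.

But what am I taking from these tubes? I am only taking DNA. The PCR tells me which allele a mouse inherited, and that stays the same whatever happens to the free arginine in its blood, and for whatever reason. DNA in EDTA blood keeps perfectly well for a few hours on ice. Separating plasma at the cage side or comparing split samples would add work without improving a single genotype call.

I will label the tubes, leave them on ice until the last cage is done, and extract them together after lunch. Then I will run the PCR with my usual known-genotype and no-template controls.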